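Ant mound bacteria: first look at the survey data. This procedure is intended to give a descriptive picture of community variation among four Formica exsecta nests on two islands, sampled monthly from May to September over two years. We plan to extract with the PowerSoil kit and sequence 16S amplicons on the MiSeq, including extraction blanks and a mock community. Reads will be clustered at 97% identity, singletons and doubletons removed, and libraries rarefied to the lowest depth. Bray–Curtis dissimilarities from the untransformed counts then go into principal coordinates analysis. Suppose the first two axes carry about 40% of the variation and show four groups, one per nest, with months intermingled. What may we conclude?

The interpretation depends on whether any step could sort samples by nest without a corresponding biological difference.

Extraction does more than release DNA. Bead beating favours some cells over others, kit reagents contribute traces of bacterial DNA, and resinous, humic mound material can carry PCR inhibitors. Mound material is rich in microbes, however, so reagent DNA should be a tiny fraction, which the blanks will check. PowerSoil is designed to remove humic inhibitors, and lysis and primer biases, gauged by the mock community, are broadly shared across samples. To create four groups, these effects would need to be large and track nest identity across two years. That is unlikely unless each nest is processed as its own batch.

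The analysis also has side effects. Untransformed Bray–Curtis emphasises abundant taxa, and ordination can bend a long gradient into a horseshoe. Such bending distorts distances between groups, but the calculation knows nothing about nest labels and cannot gather samples from different dates by nest unless their compositions are similar. Clustering at 97%, removing the rarest reads and rarefying mainly discard fine detail, and would tend to blur the groups.

Finally, the two axes omit about 60% of the variation. Capturing 40% is respectable for such diverse communities, but a seasonal pattern could lie on later axes, so intermingled months do not establish an absence of change.

The supported conclusion is that these four nests have distinct bacterial communities, particularly in the relative abundances of common taxa, and that their identities persist across the sampled months and years. Differences among nests dominate the main axes of variation, with no comparable seasonal pattern there. The survey does not establish whether ants, building material or location cause those differences, and four nests cannot support a general island effect.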